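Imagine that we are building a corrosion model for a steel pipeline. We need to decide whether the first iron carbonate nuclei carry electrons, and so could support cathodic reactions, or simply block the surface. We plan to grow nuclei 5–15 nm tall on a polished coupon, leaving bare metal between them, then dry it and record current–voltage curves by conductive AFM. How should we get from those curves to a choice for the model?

Begin by measuring a known insulator as tall as the nuclei, on the same steel, with the same tip and force. Sweep bare metal before and afterwards, since a dead tip makes anything look insulating.

You may think this unnecessary when tunnelling spans only a nanometre or two. Yet on some setups, insulators and conductors cannot be reliably told apart until the tip is around 20 nm above the substrate, even with dry samples. My own suspicion is that current leaks between tip and substrate. Take such a current at face value and you could build cathodic sites into your model that do not exist. Laboratories differ here, and some see almost nothing through just a few nanometres, which is why we test our own instrument.

If your insulator gives only noise, the artefact is unlikely at that height. If it gives current, locate the cutoff. Under the same conditions, measure insulating and conducting particles, say silica and gold, from the height of your smallest nuclei to well above your largest. For each sweep, write down how high the contacting tip sits above the steel, which need not equal the particle's diameter. Plot the slope near zero bias against that height for all three materials, adding bare steel to show the highest measurable conductance. The cutoff is the height beyond which silica remains in the noise while gold remains high. Above it, you can judge qualitatively whether a nucleus conducts.

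Should all the nuclei fall short, grow thicker iron carbonate. Use the topography to pick continuous pieces, as a loose heap can pass nothing even when its material conducts. Conduction in a thick piece would support conduction in nuclei without proving it.

Give the nuclei a conducting role on this evidence only if they pass current where silica does not. If they all lie in the unreliable range, leave their conduction undecided and run the model both ways.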